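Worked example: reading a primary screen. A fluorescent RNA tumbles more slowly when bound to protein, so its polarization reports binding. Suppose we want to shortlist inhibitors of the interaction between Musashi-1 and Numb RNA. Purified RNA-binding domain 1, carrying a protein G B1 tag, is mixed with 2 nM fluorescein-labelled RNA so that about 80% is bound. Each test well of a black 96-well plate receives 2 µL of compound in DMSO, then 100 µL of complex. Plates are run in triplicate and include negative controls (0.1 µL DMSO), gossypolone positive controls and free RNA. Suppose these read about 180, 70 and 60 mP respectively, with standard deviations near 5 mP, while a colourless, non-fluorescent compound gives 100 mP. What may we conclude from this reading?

Let's first turn polarization into occupancy. If free RNA reads 60 mP and 80% bound reads 180, fully bound RNA would read about 210, assuming binding leaves brightness unchanged. Our 100 mP therefore means roughly 27% bound. The 80 mP drop is sixteen times the well-to-well standard deviation, and we are still above the assay's floor.

Now we compare what the wells received. Test wells contain about 2% DMSO, or 0.28 M, while negative controls contain 0.1%, twenty times less. Could solvent explain the drop? The bound-to-free ratio has fallen from 4 to about 0.36, so with protein in excess we would need roughly elevenfold weaker binding, or the loss of about 90% of the active protein. For a small folded RNA-binding domain, 2% DMSO usually has a modest effect. Even a twofold weakening would leave us near 160 mP. The mismatch could inflate the apparent inhibition, but is unlikely to create it.

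Could the signal be optical? A colourless, non-fluorescent compound is unlikely to absorb or add light at fluorescein's wavelengths, and we can check for quenching in the total intensities already collected.

We may therefore shortlist this compound as a likely inhibitor of Musashi-1 binding to Numb RNA. It removes about two-thirds of the binding, or gives 73% of the gossypolone response. One concentration does not establish potency, specificity or whether it acts on the protein or the RNA, so we next run a dose-response curve with DMSO matched throughout.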